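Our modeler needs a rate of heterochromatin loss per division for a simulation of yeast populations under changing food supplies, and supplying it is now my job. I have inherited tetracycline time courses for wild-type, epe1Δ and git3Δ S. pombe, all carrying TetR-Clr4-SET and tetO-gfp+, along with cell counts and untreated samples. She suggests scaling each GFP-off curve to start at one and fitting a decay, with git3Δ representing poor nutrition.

Decay curves compare inheritance only when cells start comparably silenced. Although git3Δ lowers Epe1, it can weaken this reporter's silencing before tetracycline, and scaling to one would hide that without equalizing the chromatin. The evidence is limited, so I will check our untreated distributions against silenced wild type and an unsilenced control, using one gate set on GFP-negative cells. For matching strains, I will fit final over initial off fraction against doublings. If git3Δ is shifted, she gets an initial silencing defect and an undetermined loss rate. Substituting the epe1Δ rate would be unjustified.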